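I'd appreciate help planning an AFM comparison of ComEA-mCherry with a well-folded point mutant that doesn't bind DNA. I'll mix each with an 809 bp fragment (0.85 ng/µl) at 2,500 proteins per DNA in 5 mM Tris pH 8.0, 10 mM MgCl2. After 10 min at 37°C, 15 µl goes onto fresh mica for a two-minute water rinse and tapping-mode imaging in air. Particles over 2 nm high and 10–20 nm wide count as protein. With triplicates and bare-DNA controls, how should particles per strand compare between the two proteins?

The count depends on bound particles standing out against fairly empty mica, so the absolute protein concentration matters. An 809 bp fragment is about 530 kDa, making 0.85 ng/µl roughly 1.6 nM. A 2,500-fold excess is then 4 µM protein. Each strand can hold at most about a hundred proteins, so over 95% remains free even with wild-type ComEA.

That free protein could land on or beside DNA and be scored as bound. The drop contains about 4 × 10¹³ molecules, or 400,000 per µm² if spread over a square centimetre. Only about 5,000 particles per µm², each appearing 15 nm wide, would fill the image. Adsorption of 1–2% is therefore enough, and diffusion delivers that much within about a second. Rinsing removes unattached protein but is unlikely to strip an adsorbed layer, and losing DNA binding need not stop the mutant sticking to mica.

A strand is about 275 nm long, so counting particles within 10 nm on either side gives a target of roughly 0.005 µm². Just 200 background particles per µm², or 0.05% of the input, would produce one false complex per strand. The size filter cannot help, because free and bound protein have similar dimensions, and bare-DNA controls contain none of this background.

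Both samples will most likely show a crowded protein layer with the DNA obscured. Any traceable strands will have high, similar particle counts, masking the real binding difference. The protein should be titrated down to roughly 2.5–10 molecules per DNA, or 4–16 nM, with protein-only images to confirm sparse coverage and off-strand particle density used to subtract chance overlaps. Under those conditions, wild type should carry more particles per strand, while the mutant stays near the chance level.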